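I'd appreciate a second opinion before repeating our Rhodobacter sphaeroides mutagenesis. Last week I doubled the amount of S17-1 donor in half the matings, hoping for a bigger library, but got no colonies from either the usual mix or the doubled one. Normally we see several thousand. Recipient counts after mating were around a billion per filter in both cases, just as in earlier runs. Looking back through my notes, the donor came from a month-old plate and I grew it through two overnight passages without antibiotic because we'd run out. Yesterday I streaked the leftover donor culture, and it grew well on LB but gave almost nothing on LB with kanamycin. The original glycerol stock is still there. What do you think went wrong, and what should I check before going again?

Your donor culture most likely lost the transposon plasmid. Assuming kanamycin is the plasmid's marker, growth on LB but almost none on kanamycin means that very few cells still carried it. An old plate followed by two unselected passages gives plasmid-free cells plenty of opportunity to take over, and doubling that culture would hardly help. Your normal recipient counts argue against a problem with Rhodobacter survival.

Two other possibilities are worth covering. A contaminant could have overtaken the donor, which has the same fix. Or the kanamycin could be too concentrated, particularly if the mating selection and yesterday's streak both used a new stock made after you ran out.

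Before the full repeat, I'd do the following:

- Streak the glycerol stock on LB with and without kanamycin, normally 25 to 50 µg/ml, alongside the leftover culture and a known resistant E. coli. If only the leftover culture fails on kanamycin, the problem is that culture. If the resistant control fails too, remake the antibiotic and plates.
- Confirm the plasmid in a couple of fresh colonies by transposon PCR or a miniprep digest.
- Streak an earlier Rhodobacter transposon mutant on your mating selection plates to confirm that they support growth.
- Grow a fresh donor colony overnight with kanamycin, subculture with selection to an OD600 of about 0.4 to 0.6, and wash gently twice so that antibiotic doesn't reach the recipient.
- Run one or two filters at your usual ratio, with donor-only and recipient-only controls. Plate donor dilutions with and without kanamycin too, expecting similar counts.

If the glycerol stock also fails on good plates, transform verified plasmid into fresh S17-1, using the λpir version if it has an R6K origin. I wouldn't rescue the few survivors from the old culture.

Once you're back to several thousand colonies, enlarge the library by pooling more filters. Last week's run doesn't tell you whether extra donor helps, so that comparison is still worth one filter.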